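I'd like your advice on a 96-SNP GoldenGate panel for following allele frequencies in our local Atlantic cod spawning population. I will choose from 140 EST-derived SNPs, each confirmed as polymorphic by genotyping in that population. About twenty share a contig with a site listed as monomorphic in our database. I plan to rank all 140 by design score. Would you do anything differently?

Your ranking is fine. A monomorphic result matters when you are choosing another unverified prediction from the same contig. On cod GoldenGate follow-ups, those give markers about a third of the time, compared with about half for untried or failed contigs.

Your SNPs, however, are already confirmed to vary in the population you will monitor. An invariant neighbour takes nothing away from that, so those twenty need no penalty. Sort all 140 by design score and order the best 96.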